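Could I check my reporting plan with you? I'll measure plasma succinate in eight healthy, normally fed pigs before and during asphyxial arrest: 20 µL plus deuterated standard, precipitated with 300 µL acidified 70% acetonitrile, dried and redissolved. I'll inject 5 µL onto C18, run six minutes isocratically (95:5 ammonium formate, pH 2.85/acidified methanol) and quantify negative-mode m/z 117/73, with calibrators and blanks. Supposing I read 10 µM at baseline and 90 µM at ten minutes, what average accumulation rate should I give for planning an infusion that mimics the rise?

I'd give 8 µM per minute, from (90 − 10) µM over ten minutes, as the average net rise in plasma succinate.

I did wonder about methylmalonate, since it also gives 117/73 and could overlap with succinate on a short isocratic run. But healthy, normally fed pigs should have only around a micromolar or less, against your 80 µM rise. A steady contribution would also cancel when you subtract baseline. To shift the rate appreciably, it would have to coelute and climb many times over within minutes. High methylmalonate goes with B12 deficiency or an inherited metabolic defect, whereas succinate is what builds up rapidly when oxygen runs out. So I'd keep the figure.

Calculate the slope for each pig and report the mean and spread across all eight. For the infusion, your target is a rise of 8 µmol per litre of plasma per minute. Multiply that by the distribution volume and add an allowance for clearance to get a starting pump rate, then adjust against measured plasma levels.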